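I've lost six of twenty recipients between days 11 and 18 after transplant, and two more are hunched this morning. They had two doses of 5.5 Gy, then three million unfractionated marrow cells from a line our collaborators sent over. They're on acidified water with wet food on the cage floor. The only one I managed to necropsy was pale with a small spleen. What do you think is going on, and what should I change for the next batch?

The timing, pallor and small spleen suggest graft failure. Call your vet today about the hunched pair, euthanising at endpoint, and collect blood counts, cultures and sternums.

- Poor cell viability or missed injections are likeliest, especially if deaths cluster by preparation or operator. Give five to ten million fresh cells, over 90% viable, intravenously within 24 hours.
- Rejection is possible if the line is incompletely backcrossed. Confirm its background and H-2 type, and match recipients.
- Infection may be finishing off neutropenic mice. Ask about enrofloxacin now and for two to three weeks after future transplants.

Empty marrow would confirm graft failure. Before the next batch, pilot five recipients each with their marrow and your own. If both groups struggle, check injections and dosimetry, and consider two 5 Gy doses four hours apart.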